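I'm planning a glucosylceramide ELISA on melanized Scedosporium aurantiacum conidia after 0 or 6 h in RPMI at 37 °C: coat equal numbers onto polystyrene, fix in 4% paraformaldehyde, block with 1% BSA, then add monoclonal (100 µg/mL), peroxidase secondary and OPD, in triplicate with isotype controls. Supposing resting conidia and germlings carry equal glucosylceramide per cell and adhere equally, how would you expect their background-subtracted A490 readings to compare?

Your ELISA measures the glucosylceramide that antibody can reach on intact cells, so equal content and adhesion give equal signals only if exposure is also equal. Resting conidia have a compact, melanized outer wall covering lipid in the wall and membrane. Swelling and germ-tube emergence loosen that covering and expose new, lightly pigmented surface. Paraformaldehyde will not remove the barrier, and even 100 µg/mL antibody cannot saturate sites it cannot reach. The difference could plausibly be severalfold, depending on how far germination has progressed by 6 h.

Melanin may also bind antibody nonspecifically or add absorbance. Stage-matched isotype controls should remove most of that, but subtraction cannot restore specific binding that was blocked, so the masking does not cancel.

I would expect germlings to give the higher A490, with resting conidia low and possibly near background, despite equal glucosylceramide per cell. Interpret this as greater surface accessibility. To compare amounts, extract lipids from equal numbers of thoroughly disrupted cells and quantify by LC-MS or TLC against a standard. Immunofluorescence of both stages, ideally including melanin-depleted conidia, would show where binding occurs and how much of the masking is due to pigment.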